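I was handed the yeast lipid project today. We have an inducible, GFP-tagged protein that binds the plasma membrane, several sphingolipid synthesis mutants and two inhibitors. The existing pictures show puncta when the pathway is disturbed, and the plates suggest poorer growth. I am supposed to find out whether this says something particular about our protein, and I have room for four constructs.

I first need to know what an uninteresting protein would do at the same membrane. When sphingolipid synthesis falters, even anchored GFP moves into puncta, sometimes in most cells, and can become toxic. Soluble GFP and binding-impaired mutants barely load trafficking, so they could look normal and falsely reassure me.

My priority is therefore to fuse the last nine residues of Ras2 or Ste18 to the very C terminus of GFP, where they can be lipidated. If space opens up, I will use both, since their delivery routes may differ. My four constructs will be our protein, anchored GFP, soluble GFP and a binding-impaired mutant, all sharing one vector and promoter.

In untreated wild type, I will check that anchored GFP reaches the plasma membrane, does no harm and is about as abundant as our protein.

Then every construct gets every mutation and drug, at doses that soluble GFP cells tolerate well. I will start low, since 1 µM myriocin or 5 µM fumonisin B1 can already hit some constructs hard on galactose.

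I will count cells with puncta after about six hours of induction and assess growth after about three days. These stay separate, because plentiful puncta can accompany little toxicity. For each construct, I will calculate perturbed growth divided by unperturbed growth, then set our protein's ratio beside anchored GFP's.

If they respond alike, I will report a general defect in handling membrane-targeted proteins, without claiming specific aggregation or lipid recognition. If ours fares worse, only that excess is a candidate for specificity. Should the cloning fail, I must say that any abundant membrane-targeted protein might do the same.

This reasoning rests on imaging and qualitative spot assays in overexpressing yeast, so I cannot extend it to oxidative stress, lifespan or neurons. Matching phenotypes would not prove a common mechanism, and a protein bound for another compartment would need a control sent there.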